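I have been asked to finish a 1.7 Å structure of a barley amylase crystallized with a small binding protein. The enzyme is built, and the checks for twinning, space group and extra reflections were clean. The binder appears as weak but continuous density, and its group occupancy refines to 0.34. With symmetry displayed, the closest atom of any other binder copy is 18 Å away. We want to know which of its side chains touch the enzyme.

An entire chain at one-third occupancy makes me ask whether I can build it in this cell at all. If it overlapped its own symmetry mate, I would be looking at two superimposed densities that no contour level could separate. I would then rebuild it at full occupancy in a temporary tripled cell, letting REFMAC5 fill in the unmeasured reflections, and collapse the model afterwards.

But the nearest copy is 18 Å away. This density belongs to one molecule in one orientation, which is simply missing from about two-thirds of its sites. A supercell would have nothing to separate and would only add model bias.

So I will work in the measured cell. I will fit the binder in Coot at a reduced contour, keep one occupancy for the whole chain, and compare its B factors with those of the neighboring enzyme residues, since occupancy and B are correlated. Waters that depend on the binder will share its occupancy. I will list contacts once the rotamers and difference density look sound.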